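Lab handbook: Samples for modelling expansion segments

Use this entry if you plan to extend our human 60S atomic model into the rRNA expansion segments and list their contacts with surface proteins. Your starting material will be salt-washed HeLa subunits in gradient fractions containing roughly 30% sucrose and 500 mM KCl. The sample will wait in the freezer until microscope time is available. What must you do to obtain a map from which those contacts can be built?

1. Keep sucrose present throughout. Removing it for contrast can leave frozen subunits aggregated and their outer rRNA disordered, even on continuous carbon with a core near 2 Å. Real contacts could then be missing from your list.
2. Add five volumes of 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose. This lowers the salt while leaving about 12% sucrose.
3. Concentrate with a 10 kDa filter and snap-freeze without further exchange, since the stage that needs sucrose is unknown.
4. Dilute to 200 nM subunits and 1.2% sucrose, which leaves enough contrast for atomic modelling.
5. Apply 4 µL to glow-discharged holey grids bearing 2 nm continuous carbon. Wait 40 seconds at 4 °C and 85% humidity for adsorption, blot for 2 seconds and plunge.
6. Judge each contact by its local density, because global resolution mostly reports the core. The benefit rests on limited evidence, and expansion segments will still be comparatively weak. Build what is clear, and record the other contacts as undetermined.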